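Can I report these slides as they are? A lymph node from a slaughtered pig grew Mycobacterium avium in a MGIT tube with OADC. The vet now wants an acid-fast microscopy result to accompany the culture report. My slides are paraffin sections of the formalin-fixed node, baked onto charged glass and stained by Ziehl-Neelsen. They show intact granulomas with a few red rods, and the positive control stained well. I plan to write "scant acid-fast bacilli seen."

Calling this count an artifact of wash-off would misread your slides. That problem arises when a drop of liquid culture is fixed by heat alone. The broth's albumin holds the cells poorly unless heating is followed by UV-C, for about 10 minutes in a crosslinker. Your slides, however, carry fixed tissue sections, and the intact granulomas show that the tissue stayed put. Nothing from the MGIT tube went on the glass. Skip the UV, which can weaken acid-fast staining, and report "scant acid-fast bacilli seen" as planned.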